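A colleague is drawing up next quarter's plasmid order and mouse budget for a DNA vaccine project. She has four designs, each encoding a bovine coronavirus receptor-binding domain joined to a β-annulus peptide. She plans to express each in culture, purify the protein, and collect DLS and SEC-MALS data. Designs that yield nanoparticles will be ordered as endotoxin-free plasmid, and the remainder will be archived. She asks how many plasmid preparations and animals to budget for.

Budget for five plasmids and about thirty mice in the first round, covering all four designs and an unfused control. The step to change is the nanoparticle filter, because it could remove a good vaccine before the order is placed.

For one viral receptor-binding domain, β-annulus fusion substantially raises titers and neutralization in mice, both as adjuvanted protein and by DNA delivery. Yet the purified protein looks predominantly monomeric by DLS and SEC-MALS, and her filter would have archived it. That appearance applies only to purified protein and does not tell us the state of antigen made in tissue. Her domain may or may not benefit, but nothing in her project requires a defined particle.

The revised plan needs more animals, and there is no head-to-head evidence on it as a selection rule. It does measure the outcome she cares about.

1. Use the expression work to confirm soluble, correctly folded protein that can be purified. File the size data without using them to exclude designs.

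2. Build the unfused control with identical domain boundaries, tags, signal peptide and vector. Match plasmid purification, endotoxin, dose, delivery and any adjuvant.

3. Assign about six mice to each construct, and compare titers and neutralization after the prime and the boost. This will show whether the peptide helps, though not how.

4. Do not substitute receptor kinetics or lymph node imaging as a cheaper filter. Such a fusion can show slightly slower dissociation and longer retention, but neither is an accepted basis for ranking.

5. If she adds protein arms, use affinity-purified material without selecting the monomer peak, and retest after any purification change.

6. Reserve funds for an adjusted repeat in case fusion and control both fail, saturate or scatter widely.

She should archive a sound design only when the immune data exclude a useful gain, and advance a clear winner after confirming it with a second batch.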